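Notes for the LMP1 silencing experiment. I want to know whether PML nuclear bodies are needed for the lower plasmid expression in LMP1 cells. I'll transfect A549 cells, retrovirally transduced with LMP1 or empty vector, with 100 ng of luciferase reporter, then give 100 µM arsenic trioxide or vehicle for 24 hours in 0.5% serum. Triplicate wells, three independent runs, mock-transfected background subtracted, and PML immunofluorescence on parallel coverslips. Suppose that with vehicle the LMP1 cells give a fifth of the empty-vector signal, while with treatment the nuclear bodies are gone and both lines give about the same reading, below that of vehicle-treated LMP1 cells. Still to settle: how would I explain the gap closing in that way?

Arsenic trioxide binds cysteines in PML and triggers its SUMOylation and degradation, for which roughly 1 to 2 µM is usually enough. It also attacks protein thiols generally. At 100 µM for 24 hours in low serum, it will cause severe oxidative stress, inhibit translation and probably kill many cells. Luciferase turns over within hours, so its signal depends on continued synthesis.

If losing the bodies relieved silencing, the LMP1 signal should rise towards the empty-vector level. Instead it fell, and the empty-vector signal fell more than fivefold. Background subtraction does not correct for that, and the staining shows only that the bodies are gone.

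The likeliest explanation for the closing gap is general toxicity driving both lines down to a common floor, which leaves the role of PML unanswered. I will titrate to a dose that removes the bodies while sparing viability and empty-vector expression, and separately knock down PML. A rise in the LMP1 signal in healthy cells, narrowing the gap, would support a requirement for PML.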